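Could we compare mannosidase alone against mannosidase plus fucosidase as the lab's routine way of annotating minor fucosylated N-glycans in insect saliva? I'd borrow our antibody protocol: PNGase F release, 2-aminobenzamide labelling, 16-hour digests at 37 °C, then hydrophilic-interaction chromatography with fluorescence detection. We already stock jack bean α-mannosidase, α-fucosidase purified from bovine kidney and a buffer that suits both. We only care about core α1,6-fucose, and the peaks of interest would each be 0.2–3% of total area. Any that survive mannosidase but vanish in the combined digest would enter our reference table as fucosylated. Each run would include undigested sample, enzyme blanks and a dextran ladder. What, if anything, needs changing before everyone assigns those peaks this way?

The assignment requires that the relevant glycans are released, that small peaks are measured reliably, and that adding fucosidase removes a peak only by removing core α1,6-fucose.

PNGase F misses glycans bearing core α1,3-fucose, including difucosylated cores. This limits the table's coverage, but glycans with only α1,6-fucose on the core are released. Fluorescence detection suits minor peaks, the ladder aligns runs, and blanks reveal peaks contributed by the enzymes. The shared buffer and incubation time should make mannosidase action comparable between digests.

The remaining requirement rests on the label of the fucosidase tube. Kidney is rich in other lysosomal glycosidases, including β-hexosaminidase, and traces can survive purification. Over 16 hours, even a weak side activity could consume a minor glycan. A nonfucosylated structure with terminal GlcNAc could survive mannosidase alone, lose that GlcNAc to a contaminant, and then be trimmed further. Its peak would vanish exactly as a fucosylated one would. Enzyme blanks contain no substrate, so they cannot reveal this, and success with abundant, mostly fucosylated antibody glycans does not exclude it.

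Contamination of this stock is unmeasured, but even pure bovine kidney fucosidase cleaves several linkages, so any antennal fucose could also be mistaken for core fucose. Disappearance alone therefore cannot support a permanent reference entry.

Two changes are needed before adoption. First, use a recombinant fucosidase active on labelled core α1,6-fucosylated glycans, confirming under the full combined-digest conditions that it converts a core-fucosylated standard while sparing a nonfucosylated, GlcNAc-terminated one. Second, assign a peak only when its loss is matched by a comparable gain in the predicted product, at the retention shift shown by the core-fucosylated standard. Peaks whose products are hidden or ambiguous should stay out of the table.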